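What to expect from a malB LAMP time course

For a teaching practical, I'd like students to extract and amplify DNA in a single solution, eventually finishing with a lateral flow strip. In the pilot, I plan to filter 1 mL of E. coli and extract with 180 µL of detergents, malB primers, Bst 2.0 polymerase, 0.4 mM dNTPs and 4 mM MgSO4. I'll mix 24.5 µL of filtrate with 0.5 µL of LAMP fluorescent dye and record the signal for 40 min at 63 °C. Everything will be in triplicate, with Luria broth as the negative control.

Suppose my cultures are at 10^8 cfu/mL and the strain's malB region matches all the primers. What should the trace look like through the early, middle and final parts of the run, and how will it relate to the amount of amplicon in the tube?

Following the DNA begins at the filter, which receives about 10^8 cells. Some will resist lysis and some DNA will stay on the membrane, but complete recovery would put roughly 10^7 genomes in each 24.5 µL portion. Even 1% recovery leaves 10^5, so these losses should delay amplification by minutes without preventing it.

In the tube, nucleotides become DNA and pyrophosphate. If 0.4 mM refers to each dNTP, the ceiling is roughly 13 µg of DNA, or a quarter of that if it is the total. Either dwarfs the input of at most about 70 ng. With so much template, reagents should become limiting well before 40 min. The dye may saturate earlier, and detergent may alter its brightness, so fluorescence will follow product only over part of the rise.

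A late fall in signal could suggest that product is being destroyed. That would need substantial nuclease activity, but Bst 2.0 lacks exonuclease activity, and most E. coli nucleases should fare poorly in detergent at 63 °C. Magnesium pyrophosphate offers a likelier explanation, since it can precipitate, scatter light and carry some DNA and dye downward. The low dNTP concentration limits this effect, and the DNA remains in the tube. Bleaching can also lower the signal without removing product.

The expected trace is therefore roughly sigmoidal. A low baseline, perhaps shifting as the tube warms, should give way to a steep rise at roughly 8–20 min and then a plateau, which may sag. Amplicon accumulates unseen during the baseline, increases with the rising signal, and remains abundant at the end even if fluorescence declines. Onset time reflects starting template, whereas final height is a poor measure of yield. The broth control should stay flat, and the positive tubes should hold ample product for a strip once suitably labelled primers are used.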